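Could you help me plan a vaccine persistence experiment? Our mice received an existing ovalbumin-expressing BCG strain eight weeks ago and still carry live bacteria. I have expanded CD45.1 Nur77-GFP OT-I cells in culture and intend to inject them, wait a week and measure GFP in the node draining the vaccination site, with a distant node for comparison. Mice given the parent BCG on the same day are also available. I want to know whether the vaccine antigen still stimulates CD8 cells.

Base the answer on proliferation, with the parent-BCG mice as your negative control. A week into a persistent infection, expanded cells can show the same GFP with or without antigen despite dividing very differently. Evidence for this comes from one parasite model, so check whether GFP separates your two BCG groups before trusting it.

1. Rest the cells, record their starting GFP and label them with CellTrace Violet just before intravenous transfer.
2. On day seven, collect draining nodes, distant nodes and infected tissue separately.
3. Identify donors by CD45.1, since heavily divided cells lose the dye. Set the fully diluted gate on unlabelled host CD8 cells.
4. Calculate F = 100 × fully diluted donors / all donors.
5. For each node type, subtract mean F with parent BCG from mean F with ovalbumin BCG. Repeat, treating experiment as a block.

A reproducibly positive difference indicates antigen-dependent stimulation. The distant node cannot serve as your baseline, because antigen may persist there and divided cells recirculate. Unvaccinated mice would miss bystander division.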